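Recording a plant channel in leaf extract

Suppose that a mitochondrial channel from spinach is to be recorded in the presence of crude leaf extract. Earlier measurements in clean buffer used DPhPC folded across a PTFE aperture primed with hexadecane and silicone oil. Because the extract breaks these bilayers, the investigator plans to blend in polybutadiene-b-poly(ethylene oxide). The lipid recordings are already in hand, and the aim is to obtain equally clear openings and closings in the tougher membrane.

A change of membrane calls for a fresh choice of priming oil. Oil stays behind when its solvent evaporates and forms the rim that supports the bilayer. DPhPC seals on either hexadecane or hexadecane/silicone oil, whereas the hybrid is reported to leak on the mixture. Keeping the old recipe could therefore add a background current that is easily blamed on the extract.

Begin with a chamber and film free of silicone. Apply a drop of 4% v/v hexadecane in pentane and wait about two minutes. Add buffer, spread the 1:1 blend at 5 mg/mL in pentane, and lower and raise the liquid past the aperture. Prime lipid controls with hexadecane too.

After five to ten minutes, and before adding channel or extract, measure G = [I(V) − I(0)]/V. A useful target is below 0.1 nS. Check capacitance as well, since an oil plug also insulates.

Support for this rule is qualitative and limited to one short copolymer in 150 mM NaCl. For other materials or buffers, compare several membranes of each composition on each oil.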